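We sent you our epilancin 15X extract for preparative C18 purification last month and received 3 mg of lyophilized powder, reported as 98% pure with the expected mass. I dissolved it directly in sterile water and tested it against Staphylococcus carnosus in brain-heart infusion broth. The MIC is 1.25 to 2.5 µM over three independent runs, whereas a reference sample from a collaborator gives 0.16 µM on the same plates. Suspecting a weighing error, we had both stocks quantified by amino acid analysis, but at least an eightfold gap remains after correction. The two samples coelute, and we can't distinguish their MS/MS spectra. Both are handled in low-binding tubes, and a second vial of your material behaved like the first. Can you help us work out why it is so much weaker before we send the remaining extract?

My best bet is trifluoroacetate from the TFA normally used in C18 purification. It stays paired with basic residues through lyophilization and can markedly raise the MIC of epilancin 15X, even at the correct peptide concentration. Your checks would miss it, though they largely exclude peptide content, handling losses and a bad vial. Please keep the remaining extract frozen, and ask your collaborator about the reference's salt form, purification, additives and full chromatogram.

Dissolve part of our powder in 2 mM HCl at about 3 mL per mg, freeze in liquid nitrogen and lyophilize overnight. Do this at least three times to drive off TFA, leaving the chloride salt. Avoid much stronger acid, which can damage dehydroamino acids. Then dissolve in sterile water, requantify and confirm the mass.

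Exchange may not close the whole gap, so assay exchanged, untreated and reference samples together in replicate. An MIC near 0.16 µM after exchange would settle it, and we should then exchange the rest after purification. Otherwise, check removal by fluorine NMR or ion chromatography.

If it stays weak with the trifluoroacetate gone, the reference may contain a second antimicrobial or a synergist, or our powder an antagonist that UV detection misses. Run a little of each through the same analytical method, collect the main peak and remaining fractions, exchange them identically and assay, matching the peptide concentrations. If the reference loses potency, look for activity in its other fractions, alone and added back. If ours improves, it needs further cleanup.

If the gap persists, suspect an isomer, since altered stereochemistry or ring connectivity can escape both C18 and MS/MS. Compare high-resolution isotope envelopes, then coinject on a phenyl-hexyl or cation-exchange column with a shallow gradient and assay any resolved peaks. That could also provide the purification method. If nothing separates, comparative NMR or chiral amino acid analysis is the fallback.

If exchange fails, we should also put some reference through our complete process, including exchange and drying, before committing the rest. Lost potency would implicate our conditions and call for shorter acid exposure, cold fractions and immediate lyophilization. Retained potency would point toward the culture or extraction. For that, we would need about 100 µg of reference, a small extract aliquot and both raw MS files.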